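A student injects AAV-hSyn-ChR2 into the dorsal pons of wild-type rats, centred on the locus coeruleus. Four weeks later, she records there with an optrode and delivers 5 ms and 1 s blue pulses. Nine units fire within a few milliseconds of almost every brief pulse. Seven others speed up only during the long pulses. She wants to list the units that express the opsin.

**1. When would a response to long pulses alone justify a tag?**

It would if opsin were confined to noradrenergic locus coeruleus cells. These charge slowly when photocurrents are small and appear to inhibit their neighbours, so timing rules discard real expressers. Findings on this differ between laboratories, and anyone relying on it should check expression histologically and test for indirect excitation.

**2. Does that reasoning cover these rats?**

No. The hSyn promoter drives expression in neurons generally, including nearby glutamatergic cells. A unit with no opsin could therefore speed up through synaptic input, which is exactly what strict timing rules are meant to exclude.

**3. How should she make her list?**

She should apply the conventional criteria to the 5 ms pulses, requiring short latency, low jitter, high spike probability and matching evoked and spontaneous waveforms. The nine prompt units qualify if their waveforms match, although that does not make them noradrenergic. The other seven should be reported as light-modulated and left off the list.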